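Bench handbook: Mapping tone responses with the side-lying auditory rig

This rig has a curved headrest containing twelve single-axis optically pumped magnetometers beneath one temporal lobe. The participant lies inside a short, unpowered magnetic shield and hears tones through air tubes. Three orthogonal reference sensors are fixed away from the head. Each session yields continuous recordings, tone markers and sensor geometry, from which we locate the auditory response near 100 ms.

1. Filter, remove bad channels and regress out the references. Bad channels go early because the next step mixes sensors.
2. Provisionally apply first-order homogeneous field correction, because regression alone can leave substantial interference. Multiply the data by M = I − N pinv(N), where N lists the n unit orientations in three columns. Higher orders consume too many dimensions.
3. Multiply the lead field by M too, and invert at rank n − 3 using corrected covariances, so that the model matches the data.
4. Analyse the same trials uncorrected, with the same inverse method. Evidence is sparse, and beamformers, quiet conditions or parallel sensors over one field lobe may erase the advantage.
5. Compare sensor and source SNR, |peak mean − baseline mean| / baseline standard deviation, using the auditory peak and a pre-tone baseline. This is the deciding step, since a response half as tall can stand much further above the noise.
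6. Keep the correction if SNR improves across listeners and the maximum lies near auditory cortex. Distrust locations with small lead-field norms, because the headrest barely senses them.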